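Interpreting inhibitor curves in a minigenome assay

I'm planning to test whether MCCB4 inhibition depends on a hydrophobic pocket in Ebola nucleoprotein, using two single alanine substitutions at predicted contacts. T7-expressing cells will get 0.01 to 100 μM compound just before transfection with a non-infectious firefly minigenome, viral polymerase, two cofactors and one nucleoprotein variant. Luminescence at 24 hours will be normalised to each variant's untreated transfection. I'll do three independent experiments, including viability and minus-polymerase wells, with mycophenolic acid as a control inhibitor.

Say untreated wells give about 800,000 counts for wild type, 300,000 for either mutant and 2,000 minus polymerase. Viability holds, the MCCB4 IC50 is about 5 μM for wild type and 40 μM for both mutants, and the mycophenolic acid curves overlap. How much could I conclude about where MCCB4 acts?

You could reasonably conclude that MCCB4 inhibition depends on those pocket residues, which strongly supports nucleoprotein as its target, although proving direct binding there would take binding or structural data.

A disabled mutant could look resistant if only background luminescence remained, but yours give 150 times the minus-polymerase signal. Background is under 1% of their output and cannot produce an eightfold IC50 shift. Both mutants retain nearly 40% of wild-type activity, and the overlapping mycophenolic acid curves show that they are not generally harder to inhibit. Preserved viability argues against toxicity, and an effect on T7 polymerase or luciferase should affect all variants alike. Two separate substitutions giving the same shift fits your predicted site well.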